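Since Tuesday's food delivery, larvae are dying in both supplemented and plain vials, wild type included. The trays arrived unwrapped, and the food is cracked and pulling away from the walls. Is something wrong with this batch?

Yes, it has almost certainly dried out, probably from sitting unwrapped. Young larvae die quickly on dry food, and losing wild type in plain vials points away from your supplement.

Ask the kitchen for a fresh batch and move survivors and valuable stocks first. Meanwhile, add a few hundred microlitres of sterile water per vial, let it soak in and add wet yeast paste. Restart affected experiments, since the survivors were stressed too, and store new trays bagged at 4°C.

To confirm, put wild type larvae on dry, rehydrated and fresh food. If only fresh food works, ask about a cooking or preservative error. If all three fail, check that the incubator is near 25°C and 60% humidity.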